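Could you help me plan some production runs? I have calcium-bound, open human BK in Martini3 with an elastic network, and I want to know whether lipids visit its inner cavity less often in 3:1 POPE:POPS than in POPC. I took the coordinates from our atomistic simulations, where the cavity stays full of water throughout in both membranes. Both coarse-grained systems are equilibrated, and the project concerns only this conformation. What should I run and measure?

You can compare the two membranes with normal solvation.

The case that needs more work is a pore that loses its water in atomistic simulations, as calcium-free BK usually does. Martini3 with an elastic network can leave such a pore wet, which can suppress lipid entry and show a composition effect that disappears on drying. There you would also run each membrane with water excluded. Your channel is calcium-bound and its cavity stays filled atomistically, so forcing it dry would model a state outside your question.

Here is how I would proceed.

1. Prepare several independent builds of each membrane. Keep the protein network, temperature, salt concentration and any restraints the same.
2. Add pure POPE if you intend to say anything about charge. Going from POPC to your mixture changes both the main headgroup and the charge, and this control helps separate them.
3. Accumulate tens of microseconds per composition, discarding the initial period in which the lipids settle around the protein.
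4. Align the frames on the channel. Define a cylinder of 1 nm radius that runs 2 nm from the innermost filter residue toward the cytoplasm.
5. Within it, record water beads, headgroup beads, tail beads and the number of different lipid molecules.
6. Multiply the bead counts by about four to estimate water molecules and lipid heavy atoms. Compare these with your atomistic trajectories as a routine check on the model.
7. Give the mean occupancy for each membrane and the difference between them, taking the uncertainty from the spread among builds.

Describe the result as lipid visits to the open, hydrated cavity. If you see only a few headgroups surrounded by water, that is insufficient evidence of block.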